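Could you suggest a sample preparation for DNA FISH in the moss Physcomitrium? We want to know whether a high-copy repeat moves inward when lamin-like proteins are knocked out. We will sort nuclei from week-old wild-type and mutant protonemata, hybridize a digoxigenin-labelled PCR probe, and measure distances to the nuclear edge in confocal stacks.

You will be asking one probe to reach its target in two differently organized samples. Whatever surrounds a binding site can cover it, making a plentiful target look scarce. The immune receptor Siglec-1, for example, partly escapes one antibody by binding sugars on its own cell.

Your fixative could create such a cover unevenly. If it hid the most altered nuclei, you would underestimate the movement or get no measurement at all. In Marchantia lacking the lamin-like protein NMCP, routine formaldehyde fixation can abolish an abundant repeat's signal while wild type works, probably through crosslinking. Using 0.1% recovers it, although moss needs its own test.

I would start at 0.1% formaldehyde, even if the mutant seems fragile. Run 0.3% and 1% beside it in both genotypes, each for thirty minutes under vacuum at the same temperature. Count the fraction of intact nuclei with signal, and adopt one concentration that preserves DAPI outlines and detects the repeat equally well in most nuclei of both lines.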